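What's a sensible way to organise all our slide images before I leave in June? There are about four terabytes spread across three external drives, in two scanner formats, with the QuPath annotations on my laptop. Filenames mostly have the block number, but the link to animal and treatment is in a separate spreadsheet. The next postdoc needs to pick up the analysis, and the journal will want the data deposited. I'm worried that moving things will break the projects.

I'd copy everything to one folder on institutional storage, keep the filenames, and link it all with one manifest. Moving images won't destroy annotations, because QuPath only needs their paths updating.

1. Back up the complete QuPath project folders today, since your laptop may hold the only copy. Note the QuPath version.

2. Copy the drives into a raw folder using rsync or Robocopy, verify checksums and make it read-only. Preserve subfolders, as formats such as MRXS and VSI need their companion folders. Keep the drives as backup.

3. Make a CSV with one row per image, giving path, block, animal, treatment, stain, scanner and figure. Join it to your spreadsheet by block number, and resolve unmatched files while you still remember them.

4. Put the projects beside the raw folder. Open each with the drives unplugged, use Search in the missing-images dialog to relink, and check that annotations align.

5. Export annotations as GeoJSON, and save scripts, classifiers and a README describing what's finished and what's next.

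6. Contact the BioImage Archive now, as terabyte uploads take time. Ask about holding release until publication, and whether the journal needs only the paper's images. Convert to OME-TIFF only if required.

By May, have a colleague reproduce one measurement on another computer using just the README, and transfer ownership to your PI before your account closes.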